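How many small clams would convince you that a species never grows large? Hundreds can come up from the deep sea while bigger adults go uncollected, possibly because they burrow below the gear or live in patches. Each haul repeats the last one's limits.

Biochemists meet this when a sugar binds nothing while tethered and also fails to displace a known ligand. It may still occupy another pocket on the protein, one accepting only free sugar. Negatives accumulate cheaply when none could have found the thing sought. That brings me to your plan.

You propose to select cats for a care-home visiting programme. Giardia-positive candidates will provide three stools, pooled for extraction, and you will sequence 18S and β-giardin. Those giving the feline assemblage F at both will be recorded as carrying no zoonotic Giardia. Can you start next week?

Your clearance depends on two searches that may pass over the same target. The three stools are your repeated hauls, the loci your two binding tests, and a second assemblage the other pocket. You could clear a carrier.

Please revise it first. Both PCRs often miss potentially zoonotic assemblage B, probably by preferring other templates, so even immaculate F traces cannot exclude it. Add glutamate dehydrogenase for every candidate, and let a reliable A or B stand even against two Fs. Expect that assay to fail often. When it does, write "undetermined" for those F-only cats until an assay able to uncover B has worked.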